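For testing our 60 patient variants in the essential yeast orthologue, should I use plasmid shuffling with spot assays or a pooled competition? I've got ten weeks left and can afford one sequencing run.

Use plasmid shuffling with spot assays. Sixty variants is manageable, and you can repeat failures, whereas a pool stakes everything on one run.

Allow four weeks for cloning and sequence verification, three for assays and three for repeats. Put the variants on a CEN plasmid under the native promoter, and check now that your shuffle strain grows on 5-FOA with wild type but not empty vector.

Spot tenfold dilutions of three independent transformants on 1 g/L 5-FOA and control plates at 30 and 37°C, with wild type and empty vector on each. Include known benign and pathogenic variants if available.

Spots can miss mild defects, so follow up borderline variants with plate-reader growth curves. Pooling is better only if you need to resolve differences of a few percent and already have the pipeline working.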